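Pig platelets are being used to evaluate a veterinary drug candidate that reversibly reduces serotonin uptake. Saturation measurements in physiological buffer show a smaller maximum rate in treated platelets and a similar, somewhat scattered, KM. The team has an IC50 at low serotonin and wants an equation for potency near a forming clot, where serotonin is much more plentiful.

The scatter in KM is the telling detail, because it leaves room for a decrease that would make potency depend on serotonin.

Resting transporters face outward, while cycling ones accumulate inward, awaiting the slow potassium-bound return. Weight these populations by 1 − θ and θ, where θ = [S]/(KM + [S]), and assign them apparent inhibition constants Kic and Kiu. Inhibitor sequesters each proportionally, so

v(control)/v(inhibited) = 1 + [I] × ((1 − θ)/Kic + θ/Kiu).

Setting this ratio to 2 gives

1/IC50 = (1 − θ)/Kic + θ/Kiu.

IC50 is therefore constant only when Kic equals Kiu. If Kiu is fourfold smaller, IC50 falls about threefold between KM/20 and 5 KM. Yet with Vmax halved, KM retains about 60% of its value and may look unchanged.

The team should therefore record parallel inhibition curves at those two concentrations and at KM, using linear uptake and equal preincubation, then fit both constants with confidence intervals. Experimental support covers few inhibitors, so they should verify the prediction at a clot-like serotonin concentration.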